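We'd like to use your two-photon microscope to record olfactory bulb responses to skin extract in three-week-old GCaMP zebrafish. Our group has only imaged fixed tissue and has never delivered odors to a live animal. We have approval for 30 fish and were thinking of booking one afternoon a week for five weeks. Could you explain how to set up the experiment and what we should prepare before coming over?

I'd spend the first afternoon piloting with three or four fish, since stable mounting and odor delivery are the hard parts.

1. Confirm your approval covers restraint, any paralytic, skin donors and our room.
2. Practice mounting in 2% low-melting agarose, freeing the nostrils, mouth and gills. Fish this age need oxygenated flow, and unpigmented ones image best.
3. Bring frozen aliquots of one pooled, filtered extract, plus water blanks and food odor as a positive control.
4. Perfuse at about 2 mL/min and 28°C, switching odors by valve without changing flow. Time arrival with fluorescein beforehand.
5. Start at 920 nm and 5 frames per second, repeating five-second pulses three times, two minutes apart.

Stagger spawnings weekly so each session's fish are the same age.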